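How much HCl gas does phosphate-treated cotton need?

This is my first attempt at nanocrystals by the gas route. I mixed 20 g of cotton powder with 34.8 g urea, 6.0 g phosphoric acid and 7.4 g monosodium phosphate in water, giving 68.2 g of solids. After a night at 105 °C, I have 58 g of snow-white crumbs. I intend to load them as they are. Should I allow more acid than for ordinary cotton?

Yes, expect it to retain 0.17–0.30 g HCl per gram of cellulose instead of 0.07–0.08 g, because phosphate consumes acid. But don't load those crumbs yet. They are undercured, and the gas would turn them irreversibly black almost immediately, even in an unheated vessel.

Your weights give it away. Starting solids minus urea is 68.2 − 34.8 = 33.4 g, and a finished cure lands only a bit above that. So far you have removed the water and perhaps a third of the urea.

Give it roughly two more days in a vented oven at 105 °C, logging the weight as you go. After the steady drop ends, wait out the slower loss from urea's breakdown products too. Take it out once the readings barely change. You can't judge this by eye, as a good batch may be slightly tan while an unusable one is white.

Blend it, let it pick up around 6% moisture, and test a little in the gas, since there is no established cutoff for residues. If it doesn't blacken, use about 1.1 bar for four hours.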